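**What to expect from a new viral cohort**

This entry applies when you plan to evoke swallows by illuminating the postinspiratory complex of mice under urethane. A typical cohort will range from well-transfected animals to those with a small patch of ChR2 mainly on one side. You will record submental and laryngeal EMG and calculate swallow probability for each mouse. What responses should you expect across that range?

Most people would first tally every burst shared by the two channels, but that can overstate swallowing. Expect swallows and graded laryngeal activation in well-transfected mice. Reduced, uneven expression can give a laryngeal-first response in both muscle groups that lengthens with the light, while very sparse expression may give laryngeal activity alone.

1. Put 0.1 cc of water in the mouth to establish normal peak order, though some affected mice will not swallow it. Do not match by size, because light-evoked swallows are about a third shorter and can be weaker.
2. Give 25 bilateral pulses each at 40, 80, 120, 160 and 200 ms, using 0.75 mW per laser and random respiratory phases. A single length cannot reveal scaling.
3. Subtract the submental peak time from the laryngeal one, because swallows give a positive lag and the lookalike a negative one.
4. Graph burst duration against pulse length, because swallows outlast short pulses and stay constant.
5. Enter reversed, lengthening responses in their own column as ambiguous, and keep them out of the swallow total so that they cannot inflate it.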